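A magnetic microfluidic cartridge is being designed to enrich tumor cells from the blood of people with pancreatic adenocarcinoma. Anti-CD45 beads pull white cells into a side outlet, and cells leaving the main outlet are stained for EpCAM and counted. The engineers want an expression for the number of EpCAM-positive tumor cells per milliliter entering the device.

Ignoring handling losses, input equals unbound plus bead-bound tumor cells. The second term cannot be assumed zero, because some tumor cells display CD45, perhaps transferred by leukocyte vesicles.

Targeting CD3, CD14, CD16, CD19, CD20 and CD56 instead should shrink that term, with CD45 staining serving only to classify recovered cells. Those carrying CD3, CD14 or CD16 may still be diverted. Hence save the side outlet and verify its EpCAM-positive cells by imaging, preferably adding copy-number profiling.

It follows that concentration = (unbound tumor cells of either CD45 status + verified bound ones) / blood volume.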